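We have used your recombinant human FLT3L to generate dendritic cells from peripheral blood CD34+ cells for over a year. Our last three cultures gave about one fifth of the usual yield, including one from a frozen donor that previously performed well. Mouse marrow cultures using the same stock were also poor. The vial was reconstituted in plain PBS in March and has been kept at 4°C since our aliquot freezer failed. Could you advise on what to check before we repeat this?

The likeliest cause is loss of active FLT3L, since both species and a proven donor were affected. In carrier-free PBS at 4°C, it can adsorb to the vial and deteriorate, and is generally reliable for only about a week. Please replace this stock.

Reconstitute a fresh vial according to its datasheet, include 0.1% BSA or HSA, and freeze single-use aliquots in low-binding tubes at -80°C, borrowing space if necessary.

Before using more donor cells, compare old and fresh stocks in mouse marrow at 100 to 200 ng/mL for eight to nine days. Recovery with fresh material would confirm the cause.

If both perform poorly, check shared serum and other reagents from the failed freezer, then incubator CO2 and mycoplasma, and send us the lot numbers and yields so we can investigate.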